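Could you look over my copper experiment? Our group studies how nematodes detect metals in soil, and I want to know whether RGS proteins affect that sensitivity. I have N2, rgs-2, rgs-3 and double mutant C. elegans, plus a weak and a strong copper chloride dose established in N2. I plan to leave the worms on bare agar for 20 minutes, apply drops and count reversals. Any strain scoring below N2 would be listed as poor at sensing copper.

Replace the 20-minute wait with a series lasting at least an hour. With quinine, these mutants initially respond poorly and then become oversensitive, the singles at about 30 minutes off food and the double at about 45–60. Any one wait could thus put a strain on your list that would later outperform N2. The evidence is narrow and copper may differ, so let your own curves set the timing.

1. Prepare separate groups of all four strains for 10, 30, 45 and 60 minutes off food. Stagger transfers so that scoring stays on schedule.
2. Test buffer and both copper doses at each wait, counting reversals within four seconds of contact. Collect at least 40 animals per condition across three days, and more for small effects.
3. Subtract the N2 fraction for that dose and wait from each mutant fraction. Hunger can shift N2 as well.
4. Graph the differences and test whether genotype interacts with time. Add later points if a curve keeps rising.
5. Confirm your chosen times with fresh worms, and state the dose and wait beside every phenotype.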